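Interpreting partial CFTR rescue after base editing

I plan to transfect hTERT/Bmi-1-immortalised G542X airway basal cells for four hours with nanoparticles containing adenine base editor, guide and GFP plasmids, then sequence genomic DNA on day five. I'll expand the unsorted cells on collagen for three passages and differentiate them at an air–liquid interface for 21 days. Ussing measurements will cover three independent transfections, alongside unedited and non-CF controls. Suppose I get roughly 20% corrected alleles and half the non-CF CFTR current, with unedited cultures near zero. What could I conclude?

You could conclude that correcting a minority of alleles restores substantial CFTR function, with about 20% initial editing yielding epithelia that carry half the non-CF current.

The near-zero current in unedited cultures ties the rescue to editing, and three independent transfections show that it is reproducible. The disproportion is also reasonable. Depending on whether one or both copies are edited, 20% of alleles means roughly 20–40% of cells. Those cells can carry more than their share of secretion because transport across an epithelium becomes limited by other steps, such as basolateral chloride entry.

Could edited cells have taken over during expansion? Going from 20% to 50% of alleles in three passages would need a strong growth advantage, repeated in all three cultures. Basal cells express little CFTR and do not need it to divide, so that is unlikely. The edit is permanent and inherited, and any loss of edited cells would only make the rescue per corrected allele more impressive. The day-five figure is a reasonable guide to the cultures you measure.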